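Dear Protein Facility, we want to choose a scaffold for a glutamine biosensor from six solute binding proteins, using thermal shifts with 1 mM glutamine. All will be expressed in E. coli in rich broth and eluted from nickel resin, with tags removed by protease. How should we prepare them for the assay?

Many would worry about tags disturbing the melts, but yours will be gone. More important is that the proteins come from surroundings containing your test compound. An input supplied unnoticed lifts the baseline and hides the benefit of supplying more. In bacterial iron assays, for instance, a protein digest in the medium brings an unidentified iron carrier, so controls thrive without the carrier under test.

Here the cells supply glutamine, which tight binders probably retain. You could discard your best scaffold as unresponsive. Such proteins can give no shift at millimolar ligand, despite equilibrium predictions, and then about 10 °C once thoroughly dialysed.

Dialyse each separately through four buffer changes, stirring vigorously, and assay at 20–40 µM. Refold any nonresponder from 6 M guanidine hydrochloride through two dialyses, filter, confirm a cooperative melt and retest glutamine. Follow shifts of 2 °C or more with calorimetry, because their size ranks affinity poorly.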